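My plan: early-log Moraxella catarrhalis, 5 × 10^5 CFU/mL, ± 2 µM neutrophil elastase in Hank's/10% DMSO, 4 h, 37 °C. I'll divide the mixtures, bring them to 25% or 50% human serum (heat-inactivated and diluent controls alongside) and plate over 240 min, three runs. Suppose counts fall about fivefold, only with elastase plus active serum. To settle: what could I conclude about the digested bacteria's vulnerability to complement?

My first thought is that elastase travels into the serum with the bacteria, where it could cleave complement proteins. However, serum contains roughly 20 to 40 µM alpha-1 antitrypsin. Even 25% serum supplies about 5 to 10 µM against at most 1.5 µM elastase, with alpha-2 macroglobulin adding capacity, and the margin is wider at 50%. Inhibition is very fast, so carryover is unlikely to alter complement appreciably.

I also wonder whether four hours in 10% DMSO with protease simply leaves the cells dying. But the undigested bacteria get the same DMSO, and direct elastase damage would lower counts in the diluent and heat-inactivated arms too. Clumping by antibodies should likewise persist in heated serum. Neither explains a fivefold fall that requires both elastase and active serum.

I would conclude that, under these conditions, elastase digestion makes this M. catarrhalis strain more vulnerable to heat-labile serum killing, most reasonably by complement, with about 80% fewer bacteria recovered. Cleavage of protective surface proteins is a plausible explanation, although these counts do not identify the target or the complement pathway involved.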